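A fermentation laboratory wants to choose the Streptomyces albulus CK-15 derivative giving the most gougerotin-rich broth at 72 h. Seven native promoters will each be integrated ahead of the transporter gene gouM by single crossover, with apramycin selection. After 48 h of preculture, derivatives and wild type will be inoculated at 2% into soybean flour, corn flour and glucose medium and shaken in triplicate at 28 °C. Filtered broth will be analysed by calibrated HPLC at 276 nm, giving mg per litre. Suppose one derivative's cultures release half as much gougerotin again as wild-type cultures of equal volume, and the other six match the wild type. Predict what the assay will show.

One thing to consider is that milligrams per litre combines how much mycelium grew with how much each gram produced and exported. Integration or altered transporter expression could change growth, and a derivative with 50% more biomass could give the same result as one with better export. That would matter if you were claiming a mechanism. Your aim, though, is the richest broth at 72 h, and the supposed difference is already defined for equal culture volumes. Concentration is exactly the quantity you need, whatever causes it to rise. Dividing by biomass could even favour a poorly growing strain with weaker broth, and dry weight would be unreliable in a medium containing flour solids.

The other question is whether the assay would preserve that difference. Gougerotin is a water-soluble nucleoside whose cytosine ring absorbs well near 276 nm, so released product should pass into the filtrate and be readily measured. Soybean and corn flour contribute ultraviolet-absorbing material, and anything co-eluting would compress the ratio. However, a background as large as the wild-type peak itself would be needed to reduce 1.5-fold to 1.25-fold, and even that would leave the same winner. Nothing here suggests interference on that scale in a calibrated separation, and a 50% increase is well above ordinary HPLC imprecision of a few per cent.

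You should see one derivative at about 1.5 times the wild-type concentration in mg per litre, with the other six clustered around the wild-type value within flask-to-flask scatter. That derivative is the one to choose. The result will establish that it gives richer broth under these conditions, and biomass or intracellular measurements are needed only if you later want to explain why.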